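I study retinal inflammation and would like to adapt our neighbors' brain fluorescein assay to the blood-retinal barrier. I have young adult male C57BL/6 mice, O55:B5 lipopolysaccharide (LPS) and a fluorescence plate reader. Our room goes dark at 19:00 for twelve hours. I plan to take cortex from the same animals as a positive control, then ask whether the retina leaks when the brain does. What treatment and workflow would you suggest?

Your design depends on getting cortical leak in mice that survive, and that is more likely with two small LPS doses than with one big one. Given once in the evening, 3 mg/kg may leave your positive control nearly blank, whereas moving up to 5 mg/kg can cost you animals.

1. Aliquot a single LPS lot at 0.5 mg/mL in PBS. Discard each tube after its second thaw.
2. Leave the lighting schedule alone, since both morning dosing and continuous darkness weaken the brain response.
3. At 20:00, working under red light, give 2 mg/kg intraperitoneally. A 25 g mouse needs 100 µL. Controls get vehicle.
4. At 20:00 the next night, give each mouse the identical volume, even if it has lost weight. Record weights and apply your humane endpoints throughout, although deaths should be rare.
5. Twenty-four hours later, deliver 100 µL of sodium fluorescein at 100 mg/mL subcutaneously. At 45 minutes, anesthetize, draw blood for serum, and flush the circulation with cold heparinized PBS.
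6. Remove the retinas and cortex, then weigh and homogenize them separately. Dilute the serum 1:200.
7. Add one volume of 2% trichloroacetic acid to each tissue supernatant and diluted serum. Leave them in the refrigerator overnight, centrifuge, mix the cleared liquid 1:1 with borate buffer, and read alongside standards.
8. Using dilution-corrected values, calculate uptake (µL/g) = (fluorescein/g tissue) ÷ (fluorescein/µL serum).

This regimen rests on limited brain work, does not succeed in every laboratory, and is not established for retina. Run a handful of mice first to see that they survive, that cortex exceeds same-night controls, and that retinal extracts read above background. If cortex stays low, inspect light exposure, injection times and LPS storage before changing the dose. Cortical Nos2 and Tnfa can show whether inflammation is continuing. Keep fluorescein as your tracer, because Evans blue or 3–70 kDa dextrans would probably leave your positive control negative.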